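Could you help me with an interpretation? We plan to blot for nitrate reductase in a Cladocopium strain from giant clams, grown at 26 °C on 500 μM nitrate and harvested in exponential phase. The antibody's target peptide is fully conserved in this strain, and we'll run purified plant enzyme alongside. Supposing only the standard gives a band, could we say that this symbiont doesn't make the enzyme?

Most people would first question the antibody, but the conserved peptide makes a mismatch unlikely. I'm more concerned that you would be inferring absence from cells settled into a constant supply. An enzyme is reused many times, so a pool too small to detect might keep up with steady demand, and a working pathway would then look like a missing one.

Your cells will be well adjusted to their nitrate, and you could end up denying them the enzyme they live by. Their relatives Symbiodinium and Breviolum give faint or absent bands on this much nitrate, yet accumulate the protein strongly when nitrate returns after starvation. The small-pool explanation is untested, and I can only suspect that your strain behaves likewise, but a blank would establish neither failed detection nor absent assimilation.

To find out, save a replete sample and move three cultures into nitrogen-free medium for four days. Take a baseline, then add 500 μM nitrate, without ammonium, under about 150 μmol photons per square metre per second. Harvest at three and six hours and process promptly. Treat those times as a pilot, and look for a band near 110 kDa that rises reproducibly above the baseline.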